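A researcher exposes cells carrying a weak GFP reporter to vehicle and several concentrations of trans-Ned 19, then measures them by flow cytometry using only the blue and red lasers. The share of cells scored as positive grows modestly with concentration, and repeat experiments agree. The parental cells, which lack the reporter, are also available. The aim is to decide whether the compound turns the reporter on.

**1. The usual analysis applies one vehicle-derived gate everywhere, which can overcount positives. Why?**

Although trans-Ned 19 is excited by UV, its fluorescence can appear in the GFP channel with that laser off. Shifting normally distributed negatives by one standard deviation turns 0.5% false positives into roughly 6%. Such background follows dose and repeats faithfully, so neither feature proves induction.

**2. How should the positives be counted?**

Load parental cells with each concentration, including vehicle, and handle and acquire them exactly like the reporter cells. Take each parental sample's 99.5th percentile as the gate for reporter cells at that concentration alone. Verify any remaining rise with an independent readout.

**3. How can the researcher tell whether the original gate was misleading?**

The effect is documented by just one laboratory, so test it directly by applying the vehicle gate to treated parental cells. If the fraction passing, f, grows as much as the reporter fraction, background could explain everything. Estimate the true fraction as (observed − f)/(1 − f), assuming real positives clear the gate.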